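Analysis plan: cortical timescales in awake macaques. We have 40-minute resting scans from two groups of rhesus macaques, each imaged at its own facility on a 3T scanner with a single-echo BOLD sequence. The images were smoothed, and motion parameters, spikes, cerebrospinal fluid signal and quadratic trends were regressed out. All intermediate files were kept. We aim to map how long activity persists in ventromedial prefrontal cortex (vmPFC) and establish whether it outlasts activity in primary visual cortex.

The customary analysis maps autocorrelation decay and treats long values in weak-signal tissue as conservative, since white noise shortens autocorrelation. However, noise near air-filled cavities may be slow. In similarly processed human data, voxels with lower temporal signal-to-noise ratio (tSNR) can show longer decay, with tSNR accounting for roughly half the map's variance. One untested explanation is that smoothing suppresses thermal noise while leaving fluctuations from breathing, movement and drift.

We will therefore proceed as follows, resting our conclusions mainly on steps 4 and 5.

1. We will calculate voxel tSNR as temporal mean divided by standard deviation, taking the mean before denoising removes it.
2. We will compute autocorrelations to 100 seconds, or further if they have not flattened, and summarize regions by their median across voxels.
3. We will fit A(t) = a·exp(−bt) + c and define decay time as ln[a/(0.1 − c)]/b. Fits with c ≥ 0.1 never reach the 0.1 threshold and will be flagged. We will also try other thresholds.
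4. Within each facility's dataset, we will plot decay time against tSNR, regress out tSNR and retain the residuals.
5. We will correlate the two residual maps in a common template. Agreement will indicate reproducible structure beyond tSNR, although artifacts tied to anatomy can also replicate.
6. We will compare vmPFC with visual cortex in the same animals, then repeat with voxels matched on tSNR. We will emphasize the ordering, because absolute vmPFC values can differ about twofold between acquisitions.

Evidence for the tSNR relationship is mixed across laboratories, and it may not transfer to macaques. We will check its sign in our plots and rerun with different smoothing and high-pass filtering, bearing in mind that filtering also removes slow neural signal.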